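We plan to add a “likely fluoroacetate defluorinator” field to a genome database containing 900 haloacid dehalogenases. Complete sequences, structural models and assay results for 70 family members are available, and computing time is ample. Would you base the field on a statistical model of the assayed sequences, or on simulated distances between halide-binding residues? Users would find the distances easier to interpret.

The second option reduces a whole molecule to one local measurement. Wherever several regions jointly determine behaviour, objects can agree at the measured spot and still behave differently, however intuitive the measurement seems.

These enzymes are such a case, because the C-terminus and other residues outside the active site influence defluorination. Simulated pocket compactness does not distinguish the two groups, so your database would promote some dechlorination-only enzymes and hide real defluorinators. Labelling by clade would not repair this, as the groups are intermingled.

Take the sequence route. Train a random forest on a structure-aware, full-length alignment, including confirmed negatives. Estimate accuracy by holding out entire clusters, keeping mutants with their parents, because near-duplicates flatter random splits. If performance is useful, flag probabilities above about 0.8 as likely and those at or below 0.5 as unlikely. Since prospective validation is slight, mark every such entry as provisional and specific to fluoroacetate.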